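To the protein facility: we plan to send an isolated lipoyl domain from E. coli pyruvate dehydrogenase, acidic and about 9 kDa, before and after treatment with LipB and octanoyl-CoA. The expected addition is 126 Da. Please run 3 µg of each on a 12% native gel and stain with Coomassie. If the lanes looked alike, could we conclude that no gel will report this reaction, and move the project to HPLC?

That conclusion would exclude denaturing gels without trying them, presumably because the masses are so close. For small acidic proteins, though, SDS binding is poor and mobility can depart widely from what mass predicts.

Matching native lanes could mean either no reaction or no resolution. They would say nothing about your domain's behaviour in SDS, and you might abandon a cheap assay needlessly.

A related acceptor, His-tagged E. coli GcvH, migrates visibly faster on 12% SDS-PAGE after octanoylation, and its two forms are more distinct there than on a 12% native gel. The cause hasn't been identified, so your domain may or may not follow suit.

Please send apo domain and a modified sample confirmed by intact mass. We'll run them singly and mixed on both gel types, keeping this small protein clear of the dye front. If the mixture resolves in SDS, quench your reactions directly in SDS loading buffer, to 1×, and read the lower band as product once the modified standard confirms that order.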